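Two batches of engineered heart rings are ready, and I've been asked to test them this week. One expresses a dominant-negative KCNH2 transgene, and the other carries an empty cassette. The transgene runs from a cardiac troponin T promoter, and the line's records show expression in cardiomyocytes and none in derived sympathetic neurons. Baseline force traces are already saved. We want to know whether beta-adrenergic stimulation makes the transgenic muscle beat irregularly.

The usual first choice is bath isoprenaline, and it fits here. It can mislead when a KCNH2 variant also makes sympathetic neurons hyperactive, because it bypasses their firing. That situation calls for innervated tissue. Our transgene is confined to cardiomyocytes, however, and the question concerns the muscle's own receptor response.

I'll record a fresh baseline, add 1 µM isoprenaline, and compare the change in interbeat interval standard deviation between lines, checking the traces for extra beats. I'll report the result as the muscle's beta-adrenergic response.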